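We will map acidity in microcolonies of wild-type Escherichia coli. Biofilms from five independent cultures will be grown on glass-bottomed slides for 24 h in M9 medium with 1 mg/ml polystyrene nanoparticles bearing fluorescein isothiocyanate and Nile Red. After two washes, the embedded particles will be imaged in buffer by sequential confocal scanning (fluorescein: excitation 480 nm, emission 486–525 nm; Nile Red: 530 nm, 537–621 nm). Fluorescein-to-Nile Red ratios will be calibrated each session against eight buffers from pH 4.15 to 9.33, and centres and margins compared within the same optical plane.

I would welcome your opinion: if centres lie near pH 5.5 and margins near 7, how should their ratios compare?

The direction follows from fluorescein's protonation. Its brightest form under 480 nm excitation is the dianion, with a pKa near 6.4, so roughly 80% is in that form at pH 7 and only about 10% at pH 5.5. The monoanion still emits somewhat, and attachment to a particle can shift and broaden the transition, so the intensity contrast will be smaller than those fractions suggest. Nile Red, sheltered in the polystyrene, should be essentially unaffected by pH and corrects for local particle abundance.

Cellular autofluorescence, particularly from flavins, could add to the green channel in dense centres and make them seem less acidic. To erase the contrast, however, it would have to exceed the remaining fluorescein signal there. E. coli is dim compared with dye-loaded particles supplied at 1 mg/ml, and you are imaging washed biofilms in buffer, so I would expect only a small bias. A particle-free biofilm at the same settings would show its size.

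Dense centres could also attenuate green light more than red. Comparing within one optical plane limits the difference in path length, and the ratio cancels attenuation shared by both channels. With such close wavelengths and the modest thickness of a 24 h microcolony, the remainder is unlikely to approach a severalfold effect.

The centres should therefore have a clearly lower fluorescein-to-Nile Red ratio than the margins. As a rough estimate, expect a quarter to a half of the margin value, with your session's calibration supplying the exact factor. Both pH values lie within the calibrated range and fluorescein's useful response, so in an overlay the centres should look redder and the margins greener.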